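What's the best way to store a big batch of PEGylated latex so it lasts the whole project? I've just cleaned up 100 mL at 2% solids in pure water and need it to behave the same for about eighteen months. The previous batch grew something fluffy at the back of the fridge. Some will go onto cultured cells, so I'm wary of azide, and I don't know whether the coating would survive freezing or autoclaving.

Store it as sterile, single-use aliquots at 4 °C in the dark, and don't freeze or autoclave the batch. Freezing can aggregate latex irreversibly, and autoclaving can collapse or degrade the PEG layer. The fluff was probably mould, which sterile handling prevents without azide.

- If the particles are below about 150 nm, pass them through a 0.22 µm PES filter in a biosafety cabinet. Try 1 mL first and check recovery.
- If they're larger, trial 70% ethanol for 30 minutes on a small portion, followed by washes in sterile water. Some latexes swell or leach dye, and spores can survive, so check size and sterility. Gamma irradiation is the fallback, also after a trial.
- Fill sterile screw-cap polypropylene tubes with 1 to 2 mL each, leaving little headspace because PEG slowly oxidises. Keep them away from the fridge's back wall, where things freeze.
- Add 0.02% azide to any aliquots that will never meet cells, and label them clearly.

Incubate a sample in broth for two weeks to check sterility, and test for endotoxin if your cells are sensitive to it. Record DLS size, zeta potential and stability in your working buffer now, then every three months, since eighteen months is realistic but depends on the PEG linkage. The buffer test matters most, as particles losing their coating can still look fine in water. Settling is harmless if gentle mixing restores the original size.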